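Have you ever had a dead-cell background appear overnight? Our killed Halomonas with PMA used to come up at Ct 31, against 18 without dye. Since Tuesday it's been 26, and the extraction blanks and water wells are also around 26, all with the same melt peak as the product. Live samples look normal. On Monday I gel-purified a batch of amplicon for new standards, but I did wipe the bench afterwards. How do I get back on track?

This is almost certainly amplicon carryover from Monday's purification. Water wells at 26 with the product's melt peak mean that contaminating template is masking anything later, including your killed control at 31. Live samples look normal because they amplify well before it, and nothing here suggests the PMA has failed.

The likeliest source is a shared reagent such as water, primers or master mix, given the uniform Ct, followed by pipettes and racks. Discard opened working aliquots. Clean surfaces and racks with fresh 10% household bleach for ten minutes, then rinse, since ethanol won't destroy DNA. Change your lab coat and set up somewhere that never sees PCR product, using filter tips and borrowed clean pipettes.

Before running samples, test about eight water wells with all new reagents, plus a set made with your usual pipettes. If only the latter amplify, strip and clean those pipettes. If both do, suspect the primer stocks or workspace. Once the water wells are clean, rerun this week's extraction blanks. If they remain positive, replace the extraction reagents and repeat those preparations. Otherwise, just rerun the extracts, and the killed control should return to about 31.

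If it persists, switch to primers targeting a region outside the old amplicon. Store concentrated standards away from reagents, and load diluted ones last, at another bench.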